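Purification selects by physical behaviour, and some of the material we want may behave like the material we reject. In flies lacking the protein parkin, damaged mitochondria accumulate a chemical mark. Isolating mitochondria by centrifugation hides most of this accumulation, probably because the swollen, broken ones enter discarded fractions. A method named for a whole class may thus collect only some of its members.

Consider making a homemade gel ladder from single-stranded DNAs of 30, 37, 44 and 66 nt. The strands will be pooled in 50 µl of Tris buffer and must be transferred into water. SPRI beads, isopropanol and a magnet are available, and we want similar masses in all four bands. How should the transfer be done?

Any single capture step must hold four different species, and whichever attaches least readily will be depleted. Like the damaged mitochondria, short strands can leave unnoticed, here in the supernatant. How readily they leave has to be known from calibration. At 7.5% PEG, half recovery takes about 48% isopropanol for 37 nt and 53% for 30 nt. A seemingly generous 41% keeps nearly all the 66-mer but only a tenth of the 37-mer, leaving the lower rungs faint.

Let the shortest strand set the conditions. Use 54.5% isopropanol, adding 234 µl of bead suspension (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol. Expect about 60% of the 30-mer back, so supply about 170 ng for every 100 ng required. Measure each strand's recovery alone by fluorometry, adjust its input accordingly, and inspect the finished ladder on a gel.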